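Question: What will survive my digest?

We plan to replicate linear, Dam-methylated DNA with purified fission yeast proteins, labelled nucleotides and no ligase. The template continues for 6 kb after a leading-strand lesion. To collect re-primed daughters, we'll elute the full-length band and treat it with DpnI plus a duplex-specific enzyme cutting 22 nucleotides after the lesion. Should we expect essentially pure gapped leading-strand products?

Best answer: People often worry about daughters that unwound without restarting, but with 6 kb beyond the lesion those should run ahead of your band.

I'd look instead at the assumption that one position on a gel means one kind of molecule. Related forms often travel together, and their combined signal gets assigned to whichever was expected. On brain blots, for instance, full-length amyloid precursor protein runs almost with its secreted form, so an antibody recognising both overstates secretion.

Your reaction also makes full-length lagging-strand daughters. With budding yeast proteins, enough of these escape a cut about 20 nucleotides out to contaminate the product visibly. The explanation is unknown, so for fission yeast this is a suspicion, but I'd prepare for a mixture and an overestimate.

To settle it, run the resistant material on a native gel and then a denaturing dimension. Re-primed daughters should give a stalled strand and a restart strand approaching 6 kb. Lagging-strand daughters should give short Okazaki fragments. Don't rely on cleavage far downstream, which both will pass.

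Also add sites for two other enzymes near 50 and 85 nucleotides, since budding yeast restart gaps can be longer than that. Treat these as starting distances, and widen the digest only until the fragments disappear while both leading-strand products remain.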